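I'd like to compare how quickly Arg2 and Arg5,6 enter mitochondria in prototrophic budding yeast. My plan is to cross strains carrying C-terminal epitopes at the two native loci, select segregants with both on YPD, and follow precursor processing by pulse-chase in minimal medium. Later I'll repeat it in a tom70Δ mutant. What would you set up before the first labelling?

Check that the segregants can still grow without arginine. These tags, each harmless to plate growth alone, together cause arginine auxotrophy in at least one background, and YPD masks it. Which pair fails also shifts with genotype, so test tom70Δ separately.

Wash two independently derived, confirmed double-tagged segregants, plus untagged and both single-tagged controls of matching genotype. Starting at OD600 0.5, spot 3 μL of tenfold dilutions onto minimal plates containing zero or 1 mM arginine. Label them only if both keep pace with the controls. Otherwise, chase each protein in its single-tagged strain.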